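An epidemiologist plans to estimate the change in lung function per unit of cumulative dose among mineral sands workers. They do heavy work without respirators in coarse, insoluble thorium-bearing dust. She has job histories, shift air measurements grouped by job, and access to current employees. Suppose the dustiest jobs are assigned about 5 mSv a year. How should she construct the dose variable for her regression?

Intake accumulates as concentration C times breathing rate B times shift length t. Over n equal shifts, ΣCBt = nBt × mean(C). The mean must therefore be arithmetic, as a geometric mean understates the sum. Group means misrepresent unusual individuals, so sample highly exposed workers repeatedly.

The body supplies a second estimate. Excretion scales with intake, so if the ICRP model predicts daily urinary activity m for 1 Bq/day over a worker's exposure period, background-corrected 24-hour excretion U implies U/m Bq/day. Start with Type S absorption, 10 µm dust, nose breathing and 1.7 m³/h.

In such workers, U/m can be several times the air-based intake, and which is right isn't established. Assuming finer dust or mouth breathing narrows that gap but raises dose per becquerel, leaving bioassay doses above those recorded.

If all true doses were k times the assigned ones, her slope would be k times too steep. She cannot assume a value for k. She should measure urine in highly exposed workers if predicted levels are detectable, and report slopes under both dose estimates, varying particle size and breathing mode.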